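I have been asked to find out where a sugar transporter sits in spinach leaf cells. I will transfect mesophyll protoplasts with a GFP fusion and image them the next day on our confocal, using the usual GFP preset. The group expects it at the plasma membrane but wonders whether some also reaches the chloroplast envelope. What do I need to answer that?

My instinct is to accept any green outline, since chlorophyll emits red and fills the organelle. That would be a mistake. In Nicotiana benthamiana protoplasts expressing aquaporin fusions, chloroplasts can produce a green rim of their own at ordinary GFP settings. I cannot assume that spinach is exempt.

I therefore need GFP-free protoplasts that go through the same transfection and overnight incubation, because stress can alter autofluorescence. I will image many cells of each kind, from two preparations, without touching the settings. This tells me how bright the background is, though not which pigment makes it.

If control rims are missing or far dimmer, I can keep the preset and use markers to separate the envelope from adjacent cytosol and membranes. If they are comparable, I will book lifetime imaging and look for a rim component matching GFP at a clearly labeled plasma membrane.

I will claim the envelope only for signal that lies on it and either carries GFP's lifetime or clearly exceeds the controls. Otherwise, my report will list just the unambiguous location.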